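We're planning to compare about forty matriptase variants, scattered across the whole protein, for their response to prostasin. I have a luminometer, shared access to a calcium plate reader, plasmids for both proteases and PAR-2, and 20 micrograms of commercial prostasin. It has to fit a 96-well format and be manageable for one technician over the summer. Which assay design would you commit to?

I'd commit to a PAR-2 serum response element (SRE) luciferase assay in HEK293T cells, supplying full-length, active prostasin by cotransfection, with its membrane-anchoring signal intact. Your 20 micrograms would cover only about 120 wells at 100 nM in 50 microliters, so save it for follow-up. You'll need SRE-firefly, Renilla and HAI-1 plasmids, the last to support matriptase expression and restrain background.

- Reverse transfect 25,000 cells per well in white, polylysine-coated plates. Start with 30 ng reporter, 3 ng Renilla, 15 ng PAR-2, 10 ng each of matriptase and HAI-1, and 10 ng prostasin or empty vector.
- Switch to serum-free medium the next day and read both luciferases 16 to 20 hours later.
- Run each variant with and without prostasin in triplicate, on three separate days. Ten variants per plate makes twelve plates overall.
- Include wildtype, catalytically dead S805A and no matriptase, each with and without prostasin, plus a PAR-2 agonist peptide control on every plate.

Spend the first two or three weeks titrating HAI-1 and prostasin against wildtype, aiming for a reproducible threefold response that depends on matriptase. Allow a month for screening and the remainder for follow-up. If the variants aren't made yet, order them now.

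Report basal activity and the prostasin-induced increase separately, relative to wildtype on the same plate, since fold change alone makes constitutively active variants look unresponsive. Scattered mutations will often disturb folding or trafficking, so check weak responders by Western blot and surface staining.

If the pilot window stays below twofold, switch to alkaline phosphatase-tagged PAR-2 and measure its release on your luminometer. That takes another construct but reports cleavage directly. Keep the calcium reader for testing the kinetics of a few hits with purified prostasin. Variants that can't undergo activation cleavage may respond only to coexpressed prostasin, probably because they need it in the same membrane, so confirm those by cotransfection in the phosphatase assay.

Before starting, dilute all the variant plasmids to one concentration in a master plate, so every repeat is a simple multichannel transfer.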